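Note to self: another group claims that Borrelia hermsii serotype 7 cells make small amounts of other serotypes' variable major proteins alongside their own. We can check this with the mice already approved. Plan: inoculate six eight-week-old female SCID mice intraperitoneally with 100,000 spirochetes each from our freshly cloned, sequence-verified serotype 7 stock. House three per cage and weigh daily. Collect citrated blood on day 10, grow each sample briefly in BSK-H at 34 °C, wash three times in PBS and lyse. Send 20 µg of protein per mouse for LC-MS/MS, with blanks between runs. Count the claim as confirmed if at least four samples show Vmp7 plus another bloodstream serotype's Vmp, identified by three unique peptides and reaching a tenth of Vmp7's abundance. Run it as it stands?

The claim is that individual cells make more than one Vmp, and I'd be measuring peptides from a lysate of millions. I need to consider how else a second Vmp could get there. Related Vmps share sequence, but three unique peptides should handle that, and blanks cover carryover. Culture can favour the tick-associated protein Vtp, but I'm counting only bloodstream serotypes. Residual mouse protein might cost sensitivity, though washing should limit it and Vmps are abundant.

Then there are cells that have switched serotype outright. Mixed with ordinary serotype 7 cells, they would give exactly the same peptides as coexpression. Fresh cloning limits their starting number, and SCID mice lack the antibodies that would clear serotype 7 and let them take over. But switching is spontaneous and continues without antibody. Taking typical values of one switch per 10,000 to one per 1,000 cells per generation, and assuming 30 to 40 generations, I get roughly 0.3 to 4% switched cells, divided among several serotypes. That alone probably won't reach my threshold. A variant with a growth advantage in blood or medium could, however, and agreement among four mice wouldn't exclude it, since all share one stock and switching favours certain genes.

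So the threshold offers some protection, but what does it hide? The other group claims small amounts. If every cell made a second Vmp at 2% of Vmp7, they would be right and my test would fail to confirm it. If I lower the threshold to catch that, I land in the range that switching could produce. No cutoff on a bulk lysate separates the two, and ordinary sequencing of the expression locus would miss a few percent of switchers too.

I won't run it as it stands, and I'm confident of that without knowing which way it would come out. I'll keep the mice and use LC-MS/MS to identify candidate Vmps, but also fix spirochetes straight from each day 10 blood sample for two-colour immunofluorescence, with antibody specificity checked against the individual recombinant proteins. Confirmation will require the second Vmp on Vmp7-bright cells, well beyond the rare double positives expected from cells caught mid-switch.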